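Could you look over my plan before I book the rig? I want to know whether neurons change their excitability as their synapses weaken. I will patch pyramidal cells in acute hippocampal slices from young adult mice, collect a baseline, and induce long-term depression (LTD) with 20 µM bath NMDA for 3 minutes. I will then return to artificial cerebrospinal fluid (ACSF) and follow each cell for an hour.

Plain washout is customary, but some neurons never repolarize afterward, probably because lingering NMDA sustains receptor current. Discarding them may select for resistant cells.

Switch straight from NMDA to the antagonist APV, at 100 µM for 5 minutes, then resume ACSF. LTD still develops. Prime a separate line so that APV arrives just as NMDA delivery ends, since early arrival can block induction. Use ACSF with 1.3 mM magnesium and 1 mM ascorbate throughout, and give controls APV alone. The evidence for protection is qualitative, so count repolarization failures in your pilot recordings.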